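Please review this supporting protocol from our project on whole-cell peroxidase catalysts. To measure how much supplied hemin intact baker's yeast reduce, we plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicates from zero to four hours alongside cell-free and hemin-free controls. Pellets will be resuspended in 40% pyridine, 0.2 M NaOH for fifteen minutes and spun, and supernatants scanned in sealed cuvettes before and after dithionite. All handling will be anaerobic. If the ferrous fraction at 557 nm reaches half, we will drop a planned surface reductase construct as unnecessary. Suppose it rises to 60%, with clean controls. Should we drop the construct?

We want the oxidation state of the heme while the cells were intact, but we read it after fifteen minutes in alkaline pyridine, so let's follow what could change it. Reoxidation should be minor under anaerobic handling and would only lower our estimate. The hemin-free control accounts for the yeast's own heme, and the cell-free control covers reduction by the reagents alone.

Now we look inside the extraction tube. Pyridine and NaOH permeabilize the cells, releasing glutathione, other thiols, NADH and sugars. At high pH, thiols become reactive thiolates, while pyridine coordination stabilizes ferrous heme and makes hemin easier to reduce. Yeast contain millimolar glutathione, so even a hundredfold dilution of the cell contents leaves tens of micromolar, against micromolar heme. With oxygen excluded, anything reduced at this stage stays reduced. We could therefore get a large 557 nm band from hemin that was entirely ferric until we killed the cells.

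Would our controls notice? One lacks cellular reductants and the other lacks added hemin, so both would look clean. The rise over time is more encouraging, since extraction chemistry should also operate at time zero. But that first pellet may hold very little hemin, and over four hours both the location of the bound hemin and the cells' reductant pools can change. Dithionite gives us the total without telling us when the reduction occurred. We also have a denominator problem, because 60% of the heme in the pellet could be a small share of what we supplied.

To separate the explanations, we can incubate cells without hemin and add a matched amount of ferric hemin with the extraction reagent at each time point. Substantial reduction of that spike would show that this assay cannot answer our question. We should also measure the heme left in the incubation buffer to complete the balance.

So we keep the construct. There is a serious risk that the extraction produced much of the 60%, and we should reconsider only if the spike stays ferric and the ferrous heme still amounts to half of that supplied.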